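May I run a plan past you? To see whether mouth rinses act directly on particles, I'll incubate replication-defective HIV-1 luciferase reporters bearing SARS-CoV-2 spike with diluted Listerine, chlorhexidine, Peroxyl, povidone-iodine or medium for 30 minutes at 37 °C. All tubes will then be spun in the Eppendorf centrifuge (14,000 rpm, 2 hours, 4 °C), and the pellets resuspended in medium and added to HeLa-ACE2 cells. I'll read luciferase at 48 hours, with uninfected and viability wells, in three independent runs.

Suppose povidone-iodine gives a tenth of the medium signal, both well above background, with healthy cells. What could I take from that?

Let's ask what separates the povidone-iodine tube from the medium tube besides chemical attack. Pelleting can lose or damage particles, but both tubes get the same spin, so a shared fractional loss cancels. To explain our result, recovery would have to be ten times worse in the rinse. Diluted povidone-iodine should be close to medium in density and viscosity, and two cold hours at roughly 20,000 g is a reasonable way to pellet lentivirus, so that is unlikely.

Could leftover rinse act on the cells instead? We remove the supernatant, dilute the residue in medium that consumes reactive iodine, and see healthy cells. A tenfold effect through carryover is therefore also unlikely.

We should watch the clock, though, because the particles remain in rinse during the spin. Cold slows the chemistry without necessarily stopping it, which affects the exposure time we quote.

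So we can take it that povidone-iodine acts directly on these particles, cutting reporter infectivity by about 90% at this dilution, after 30 minutes at 37 °C plus the cold spin. We haven't identified whether spike, the envelope or the HIV core is damaged, or shown what a brief rinse does to authentic SARS-CoV-2 in the mouth.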